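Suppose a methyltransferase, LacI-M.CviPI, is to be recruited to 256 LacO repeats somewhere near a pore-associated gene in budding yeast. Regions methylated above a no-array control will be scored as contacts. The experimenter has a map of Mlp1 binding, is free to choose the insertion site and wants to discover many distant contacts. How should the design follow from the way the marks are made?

Begin with the mark. Accessible DNA is methylated when it approaches the enzyme on the array. The data therefore describe the array's position, whichever gene motivated the experiment.

Neighbouring DNA is kept nearby by the chromosome itself, whereas a distant locus has to encounter the array. The two counts can thus vary separately, and they do. Within about 3 kb of a pore attachment, contacts beyond 30 kb or on other chromosomes are several-fold to over tenfold scarcer than at about 6–9 kb, yet local counts change little. The likely explanation is that tethering limits movement, though a large array might instead weaken the adjacent attachment.

Under either explanation, crowding the attachment shortens the list, and local signal cannot reveal this. Moving away lengthens it, but changes whose contacts are measured and brings in many pore-associated regions shared with unrelated viewpoints.

The design follows. Measure to the nearest Mlp1 peak in each direction, insert about 6–9 kb from the closer one, induce for two hours with 2 nM β-estradiol, and record the contacts as those of the inserted position.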